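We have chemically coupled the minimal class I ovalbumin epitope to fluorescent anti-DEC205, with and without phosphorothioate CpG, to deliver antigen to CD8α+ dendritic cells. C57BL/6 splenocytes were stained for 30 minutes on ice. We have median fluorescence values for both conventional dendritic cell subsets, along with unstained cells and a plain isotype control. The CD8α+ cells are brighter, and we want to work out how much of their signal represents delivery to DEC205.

Begin with how a cell becomes fluorescent. The dye reports a bound conjugate, whichever part made contact. The antibody can bind DEC205, the minimal peptide can itself bind dendritic cells even on ice, and CpG supplies another route. As a first approximation:

Signal = background + antibody route + peptide route + CpG route.

Subtracting a plain isotype leaves all three routes in the answer and so overstates targeting. Receptor-low cells retain the last two, as do receptor-blocked cells, which can look like Fc binding or aggregation. Each term therefore needs its own test.

1. Remove terms by construction. On both subsets, compare each conjugate with cargo-free anti-DEC205 and with an isotype carrying a similar cargo load.

2. Keep the signal sensitive to competition. Titrate each reagent over roughly 0.3–120 nM, since coupling can shift saturation, and choose a subsaturating dose, often near 30 nM.

3. Remove terms by competition. Fifteen minutes before staining, give separate tubes 100 µg/ml unlabelled anti-DEC205, 15 µM free unbiotinylated peptide or 5 µM non-stimulatory phosphorothioate oligonucleotide. Include combinations.

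4. Divide the signal lost by the signal available. Using each subset's medians, fraction blocked = (unblocked − blocked)/(unblocked − background). One route can mask another, so the fractions need not total one. If the peptide binds, free peptide should largely clear the isotype-peptide signal while only partly lowering targeted staining.

5. Eliminate a confirmed peptide term by using a longer peptide or, preferably, genetically fused full-length ovalbumin. Receptor blockade should then abolish staining, with the matched isotype near background. Recheck after attaching CpG, which can restore off-target binding.

6. Compare uptake and T-cell priming in vivo with the matched isotype, because the equation describes only binding.

The evidence is mostly qualitative and concerns one epitope in mice, whose binding partner is unknown, so measure each contribution yourself.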